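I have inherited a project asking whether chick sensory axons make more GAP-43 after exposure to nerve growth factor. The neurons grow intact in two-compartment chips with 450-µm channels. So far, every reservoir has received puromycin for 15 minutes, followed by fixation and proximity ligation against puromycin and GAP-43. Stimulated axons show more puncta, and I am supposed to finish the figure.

Could those extra puncta come from cell bodies? Crossing these channels during the pulse takes just 0.5 µm/s, well within fast transport speeds, so their origin is unresolved.

I'll repeat both conditions with puromycin confined to axons, keeping less fluid there and checking that cell bodies stay dark. Sister chips will get the reverse arrangement to reveal crossover into axons, which I can't predict for GAP-43. Axons pretreated with anisomycin will set background. I'll call the increase local only if it persists above background with axon-only labelling.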